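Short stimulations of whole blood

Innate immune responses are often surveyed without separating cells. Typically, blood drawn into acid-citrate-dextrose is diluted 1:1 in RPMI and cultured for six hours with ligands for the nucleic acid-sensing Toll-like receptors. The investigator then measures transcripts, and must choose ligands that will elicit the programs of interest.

Choose by chemical class and sample matrix as well as by receptor. When interferon is wanted under these conditions, use the small molecules R837 or R848. From the oligonucleotides CpG-C and ORN-8L, anticipate IL-1/NF-κB targets such as IL1B and TNF, without counting on even a secondary interferon signature. Extrapolating from isolated mononuclear cells can therefore misidentify the dominant program.

The evidence is limited and varies across laboratories. Verify it locally by titrating each oligonucleotide in blood and mononuclear cells from the same donors, including R848 and IFN-α controls, and scoring inflammatory and interferon genes separately.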